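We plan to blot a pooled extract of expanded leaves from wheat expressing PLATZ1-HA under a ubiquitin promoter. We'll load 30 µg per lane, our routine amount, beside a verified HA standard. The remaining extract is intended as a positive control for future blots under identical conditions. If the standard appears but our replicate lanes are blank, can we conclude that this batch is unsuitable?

Yes. Your setup resembles a risky one, in which a low level in one tissue is taken to mean that little is being made. Fast breakdown can produce the same reading. Indeed, PLATZ1-HA can be invisible in leaves, probably owing to the proteasome, while accumulating in apices and young stems. Someone selecting lines would need those tissues, and would investigate blanks by giving living cells MG132.

However, turnover only misleads when you reason back from content to production. You are asking whether this extract contains enough tagged protein to give a band. Protein destroyed in the leaf is as useless for that purpose as protein never made.

Run the blot as planned. If the lanes are blank, reject the batch as a positive control and keep using your standard.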